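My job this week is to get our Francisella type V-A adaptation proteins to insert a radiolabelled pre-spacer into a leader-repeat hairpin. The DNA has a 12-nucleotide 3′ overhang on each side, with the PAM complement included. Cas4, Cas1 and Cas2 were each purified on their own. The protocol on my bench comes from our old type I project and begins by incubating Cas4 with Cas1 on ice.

That first step has to go. Cas1 can silence this Cas4 instead of stimulating it, so my overhangs would stay long and I would see no product. I'll let roughly 5 µM Cas4 have the DNA to itself in buffer with magnesium and DTT for half an hour at 18 °C, checking that trimmed DNA survives. Afterwards come 1 µM Cas1, 5–10 µM Cas2 and the hairpin, for another half hour at 30 °C. The evidence is only qualitative, so I'll load a premixed reaction next door to confirm the difference.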